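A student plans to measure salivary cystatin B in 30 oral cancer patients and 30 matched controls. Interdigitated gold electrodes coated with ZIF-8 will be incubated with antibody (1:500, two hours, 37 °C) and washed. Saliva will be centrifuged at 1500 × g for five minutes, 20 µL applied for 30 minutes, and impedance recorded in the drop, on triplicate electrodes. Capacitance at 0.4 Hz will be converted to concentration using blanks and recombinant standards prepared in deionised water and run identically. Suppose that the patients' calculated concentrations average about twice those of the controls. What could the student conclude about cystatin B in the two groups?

The key question is what sets the capacitance at 0.4 Hz. At that frequency, with the electrodes under liquid, the signal mainly reflects the electrical double layer and ions moving into the porous coating. Protein binding can alter it, but so can the salt content of the drop. The standards are in deionised water, whereas saliva contains tens of millimolar electrolyte, and it is still on the electrode during the reading. That difference is likely to outweigh the effect of captured cystatin B, and a water blank cannot subtract it. Even the standard curve could partly reflect buffer salts diluted along with the recombinant stock.

Nor can the error be assumed to cancel between groups. Oral cancer can bring altered salivary flow, bleeding and inflammatory exudate, which change electrolytes, pH and total protein. If the calibration is logarithmic, as is common for these sensors, a small capacitance shift is enough to double the calculated concentration.

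The surface adds a second problem. No blocking step is described, so mucins, amylase and albumin can adsorb, while salivary phosphate and acidity can attack ZIF-8. Centrifugation removes cells and debris but leaves all of these, and the standards experience none of them.

The student could therefore conclude only that the two groups' saliva gives different electrical responses. The data would not establish that cystatin B is doubled, or even raised. It might be, but general differences in saliva composition could readily produce the whole result.

To find out, she should block the electrodes, rinse after incubation and read every sample in one defined electrolyte in which the coating is stable. She should calibrate in cystatin B-depleted saliva, check spike recovery and run each sample on an irrelevant-antibody electrode. Measuring the same samples by a validated ELISA would answer the biological question most directly.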